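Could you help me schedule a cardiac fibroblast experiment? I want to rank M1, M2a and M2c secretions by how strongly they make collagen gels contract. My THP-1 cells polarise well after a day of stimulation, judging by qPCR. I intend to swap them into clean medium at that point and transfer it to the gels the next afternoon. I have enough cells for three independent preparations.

Keep the medium you planned to throw away. It probably holds most of the M1 TNF-α, IL-1β and IL-18, and losing those could flatten your ranking. It also contains stimulants that affect contraction, so use it as a template.

Profile both days' cytokines in all three preparations. If the differences fade, copy each subset's average first-day secretions using recombinant proteins, without stimulants. Confirm that adding stimulants, aged cell-free for 24 hours, recreates the original medium's effect at matched serum. Then rank the stimulant-free copies at 72 hours, limiting your claims to those proteins.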